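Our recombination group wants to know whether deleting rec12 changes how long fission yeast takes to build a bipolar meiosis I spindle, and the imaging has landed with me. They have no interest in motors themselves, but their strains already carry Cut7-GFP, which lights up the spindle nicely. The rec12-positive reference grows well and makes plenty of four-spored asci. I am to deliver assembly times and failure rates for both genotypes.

My spindle marker is also the motor that pushes the poles apart. Tagged Cut7 can support nearly normal mitosis yet let a minority of meiosis I spindles collapse, perhaps one in ten. Full asci hardly reassure me, because abnormal spindles often get through division. I could end up blaming recombination for failures that depend on GFP.

I will put red tubulin into rec12-positive strains with and without the fusion. Both get filmed in rich-medium mitosis, mating-medium mitosis and meiosis I, so that an effect of the medium cannot pass for a meiotic one. Stacks at one-minute intervals for three to four hours should take me through breakdown.

For assembly, metaphase and anaphase separately, I will compare timing, length and speed, and count monopolar or collapsed spindles directly. Twenty clean zygotes would only cap the failure rate near 3/20, or 15%, so I will aim for sixty.

Only phases that match are usable. If assembly differs, the rec12 comparison has to be done with untagged Cut7 and the tubulin marker.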